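Anyone delivering a growth signal in lipid-protein disks would expect extra cells to reflect the cargo. However, empty disks can also expand mouse blood progenitors, by an unknown route, so a buffer comparison flatters the cargo.

Likewise, plant stems shaken with a chromosome-doubling drug can yield doubled shoots, but so can stems shaken without it, possibly from stress. In each case, something accompanying the active ingredient supplies part of its apparent effect.

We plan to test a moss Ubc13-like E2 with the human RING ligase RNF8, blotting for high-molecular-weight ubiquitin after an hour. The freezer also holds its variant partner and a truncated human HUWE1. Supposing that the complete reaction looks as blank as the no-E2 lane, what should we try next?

Switching ligases until those lanes differ would count any effect of adding the protein as catalysis. The protein is our disk or shaking, and its chemistry our cargo or drug, so activity could be invented. On sparse evidence, truncated HUWE1 can give an E2-dependent smear even with an unchargeable variant. Such a smear cannot establish transfer.

1. Check charging without ligase or partner, seeking a reduction-sensitive band about 8.5 kDa above the E2.
2. Prepare a folded, unchargeable mutant with alanine replacing the catalytic cysteine.
3. Run both forms at equal concentration with RNF8, with and without partner, whose effect varies.
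4. Before declaring inactivity, look for monoubiquitination and free chains, including di-ubiquitin near 17 kDa.
5. With either ligase, infer transfer only from charging plus cysteine-dependent products.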